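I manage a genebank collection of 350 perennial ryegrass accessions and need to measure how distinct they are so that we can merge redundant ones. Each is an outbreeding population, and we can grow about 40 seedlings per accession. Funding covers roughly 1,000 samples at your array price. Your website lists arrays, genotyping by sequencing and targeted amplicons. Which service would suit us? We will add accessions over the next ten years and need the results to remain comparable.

I would use the array, with pooled seedlings from each accession. Its fixed markers make results easiest to compare over ten years, and pooling measures the allele frequencies that distinguish outbreeding populations. Typing individually would give you fewer than three plants per accession.

1. Split each accession's 40 seedlings into two independent pools of 20, taking an equal piece of young leaf from each plant and extracting each pool once. This uses 700 samples, and the differences between paired pools measure sampling and assay noise together.

2. Start with about 20 diverse accessions, including known duplicates or regenerations, to check the resolution. Also type the 80 plants from two accessions individually to check the pooled estimates. Calculate Fst between those two both ways, since pools can somewhat overstate distinctness even when the frequencies correlate closely, possibly because rare shared alleles read as absent. Keep the remaining 220 or so samples for controls, repeats and confirmation.

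3. Request normalised intensities and B allele frequencies, because standard genotype calls are unsuitable for pools. Remove SNPs that replicate poorly.

4. Calculate distances between pools, and flag accessions that differ little more than their own paired pools do. Different regenerations of one accession provide a useful benchmark for how much difference is acceptable.

5. Confirm candidates with fresh seedlings, passport data, ploidy and a field comparison including heading date. Similar marker frequencies can conceal useful trait differences, and mixing seed cannot be undone.

6. Store plenty of DNA from four to six control pools and run them with every future batch. Archive the raw files, marker annotation and analysis settings too.

Genotyping by sequencing is better if much of your collection is wild material poorly represented in the array's design, or if the pilot shows weak resolution. It works well on ryegrass pools, but needs high read depth and more analysis, and the loci recovered vary between runs.

Targeted amplicons suit cheap routine screening of new arrivals, using a few hundred informative SNPs chosen from your array results. They are also your fallback if the array is discontinued, with the stored controls linking the two datasets.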